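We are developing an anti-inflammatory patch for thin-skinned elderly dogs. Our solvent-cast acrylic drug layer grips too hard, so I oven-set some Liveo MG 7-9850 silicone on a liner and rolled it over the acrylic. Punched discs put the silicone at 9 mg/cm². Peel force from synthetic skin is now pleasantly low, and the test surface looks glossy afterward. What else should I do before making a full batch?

A low peel force with a glossy footprint can arise when the patch splits and leaves its silicone on the test surface. The instrument then records the layers separating. Cured gel bonds poorly to acrylic, probably for the same reason that it lifts gently from skin. Touch the footprint to see whether it is gel.

The main change is to cure the silicone directly on the drug layer, so that it can wet the acrylic before crosslinking.

1. Cast a uniform matrix and dry it to below 1% residual solvent. Start with one hour at 80 °C. Unevenness and leftover solvent can both compromise the cure.
2. Cool it and tape it flat, drug side up, on paper.
3. Combine the silicone parts 1:1 in a centrifugal mixer, or stir and degas. You have about 30 minutes at 25 °C.
4. Spread 15–20 mg/cm² with a knife wider than the matrix. Your present layer is too thin to trust, since even 10 mg/cm² is borderline for curing and staying attached.
5. Heat for 20 minutes at 80 °C or 10 minutes at 100 °C.
6. Punch equal discs and calculate silicone area weight as (coated mass − uncoated mass) / area. Gaps of 400–600 µm give roughly 10–20 mg/cm², but adjust for your own coater and sheet.
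7. Roll low-density polyethylene liner onto the cured surface and cut.
8. Repeat the peel test. If anything smears or transfers, revisit drying, thickness and cure.

Assay drug content and release too. Poor solubility in silicone does not by itself justify a thinner coat, so compare release at two thicknesses first.

The evidence covers few materials, so treat these settings as starting points. A drug that evaporates, degrades with heat or poisons platinum catalysts needs its own trials. Use on wounds also requires validated sterilization and safety testing.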